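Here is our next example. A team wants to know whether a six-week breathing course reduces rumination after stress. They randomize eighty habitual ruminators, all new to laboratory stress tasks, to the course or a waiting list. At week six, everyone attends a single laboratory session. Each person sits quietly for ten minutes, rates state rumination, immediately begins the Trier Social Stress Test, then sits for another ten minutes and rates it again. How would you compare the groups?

Most of you would regress the final rumination score on group, adjusting for the pre-stress score. Here, that is a sound way to compare responses from the same starting level.

When would you hesitate? Suppose these people had also faced the panel before the course. On a second exposure, reliable increases over an early resting baseline can become very rare, although hearts still pound and mood still worsens. Suppose, too, that other tasks separated that baseline from the stressor. Scores could slide in the meantime, and you would need another rating just before stress, checking both baselines at each visit before announcing failure or reversal.

Now look at the schedule. The six weeks contain a course, and each person faces the panel once. The resting rating comes directly before the stressor, so a second baseline would duplicate it.

So fit the ordinary model. Confirm from the rumination ratings that the waiting-list group rose, show both groups' raw means, and report the adjusted difference with its confidence interval.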